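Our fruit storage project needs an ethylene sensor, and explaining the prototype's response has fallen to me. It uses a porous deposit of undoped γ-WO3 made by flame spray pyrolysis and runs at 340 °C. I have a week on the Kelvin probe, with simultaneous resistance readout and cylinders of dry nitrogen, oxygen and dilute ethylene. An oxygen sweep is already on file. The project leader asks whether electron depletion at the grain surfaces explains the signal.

The tempting shortcut is to draw a line through the stored sweep and call any ethylene departure from it an affinity change. But work function has three contributions, Δφ = qΔVs + Δχ + Δ(Ec − EF), and drying the gas does not ensure that only band bending moves. With this particular oxide, varying oxygen can make the relation between resistance and work function turn back on itself. Dipoles from adsorbed oxygen molecules are a suggested cause, on slender evidence. A forced line would pass an arbitrary error into every ethylene point.

I will spend the week as follows.

1. I will run SnO2 to establish that the equipment reproduces classical behavior.

2. I will repeat the oxygen sweep in both directions and graph each signal against concentration. To count as a reference, it needs reversible increases in both R and φ, plus a straight plot of ln R against φ. Failing that, it goes into the report with no fit, however attractive one stretch looks.

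3. I will hold oxygen at its level in air and dose dry ethylene from 0.5 to 40 ppm. An analyte can give a good line even when oxygen does not, although I must establish that for ethylene.

4. I will fit those doses to ln(R/R_air) = Δφ/(mkT), where kT is about 53 meV. If oxygen fails and this fit holds, its slope becomes my main evidence. An m near unity fits the depletion picture, though it may conceal a proportional dipole term. A much smaller value calls for a noise floor check and spectroscopy before I name a mechanism.

5. I will quote Δχ = Δφ − m_ref·kT·ln(R/R_air) as one number only if the reference slope is independently validated and the bulk is unchanged. Otherwise I will show how it varies over reasonable slopes.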